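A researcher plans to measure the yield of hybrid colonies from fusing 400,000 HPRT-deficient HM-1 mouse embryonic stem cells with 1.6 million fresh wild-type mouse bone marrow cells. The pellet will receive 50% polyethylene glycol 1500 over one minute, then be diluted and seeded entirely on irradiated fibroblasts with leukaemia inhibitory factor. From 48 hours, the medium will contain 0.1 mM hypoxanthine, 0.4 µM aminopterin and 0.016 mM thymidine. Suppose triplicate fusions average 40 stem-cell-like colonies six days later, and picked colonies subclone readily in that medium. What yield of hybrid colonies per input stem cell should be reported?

The meaning of the count depends on which cells can both survive selection and grow like stem cells. An unfused HM-1 cell recovers from polyethylene glycol, attaches and divides for two days. Aminopterin then blocks its new purine and thymidylate synthesis. It can use the supplied thymidine, but without HPRT it cannot salvage hypoxanthine, so it dies over the next few days. Fusion with another HM-1 cell offers no rescue, and its defect is a deletion that effectively does not revert. Nucleotides passed through gap junctions from feeders might prolong survival, but are unlikely to sustain vigorous colonies through dissociation and subcloning.

An unfused marrow cell has HPRT and can tolerate the medium. However, blood-lineage cells mostly die without their growth factors or leave with medium changes, while adherent survivors look like macrophages or stromal cells. To inflate the count by even a quarter, they would need to make eight of the 40 colonies, each compact and resembling embryonic stem cells. Leukaemia inhibitory factor and feeders do not confer that behaviour on marrow cells, and the irradiated feeders cannot form colonies themselves.

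A stem cell fused with a marrow cell receives a working Hprt gene along with the capacity for self-renewal. It has 48 hours to recover and express the enzyme before needing it. It may divide during that wait, but the culture is not replated, so its daughters generally stay together and count as one colony. Ready subcloning confirms that the resistance persists.

The yield to report is 40 divided by 400,000, or 1 × 10⁻⁴ hybrid colonies per input stem cell, equivalent to one per 10,000 or 0.01%. No plating correction is needed because the whole fusion was seeded. This measures viable, colony-forming hybrids, which will be fewer than the initial fusion events.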